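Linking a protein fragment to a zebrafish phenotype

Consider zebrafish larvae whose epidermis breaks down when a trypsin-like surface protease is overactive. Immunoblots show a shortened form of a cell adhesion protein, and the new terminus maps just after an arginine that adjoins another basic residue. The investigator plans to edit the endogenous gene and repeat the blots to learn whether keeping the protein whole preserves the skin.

Such fragments arise because the enzyme cuts after a basic residue, termed P1. Edit that arginine alone to glutamine, sparing its neighbor unless substantial cutting persists in larvae. Replacing both can add little resistance and cripple the protein, even when expression, localization and dimerization look normal. Compare survival, histology and dye penetration in otherwise normal homozygotes, wild-type fish and knockouts of substrate and protease. Matching the substrate knockout invalidates the rescue test, whereas matching the protease knockout suggests that cleavage is needed. These controls matter because the guidance derives from one mouse protein.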